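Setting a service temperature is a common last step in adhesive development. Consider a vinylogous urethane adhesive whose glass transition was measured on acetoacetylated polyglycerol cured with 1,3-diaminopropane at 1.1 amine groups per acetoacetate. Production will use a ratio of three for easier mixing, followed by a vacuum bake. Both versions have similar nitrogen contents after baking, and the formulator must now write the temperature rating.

Carrying over the laboratory Tg would probably rate this adhesive too high. Excess feed leaves diamines anchored at one end. Longer diamines become bridges during baking, giving a Tg plateau, but 1,3-diaminopropane apparently closes onto its own enamine. The resulting six-membered aminal withstands baking and retains nitrogen without joining chains, so Tg peaks near stoichiometry and then declines.

Keep production at 1.0–1.2 amines per acetoacetate, or base the rating on Tg measured for the actual baked formulation. Because the evidence comes from one polymer, also compare the two versions by solvent swelling.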